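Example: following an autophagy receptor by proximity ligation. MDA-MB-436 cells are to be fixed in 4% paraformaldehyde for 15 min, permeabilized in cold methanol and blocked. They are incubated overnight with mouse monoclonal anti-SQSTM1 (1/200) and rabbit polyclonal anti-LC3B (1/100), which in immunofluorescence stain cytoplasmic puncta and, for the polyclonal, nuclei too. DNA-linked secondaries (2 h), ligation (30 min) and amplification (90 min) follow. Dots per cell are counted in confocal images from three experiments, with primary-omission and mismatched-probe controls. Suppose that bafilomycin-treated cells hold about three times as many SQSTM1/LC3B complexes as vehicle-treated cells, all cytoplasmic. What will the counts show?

It helps to follow a complex through to its dot. Bafilomycin blocks lysosomal degradation, so SQSTM1 and lipidated LC3B accumulate together in autophagic vesicles. Paraformaldehyde fixes them in place, and methanol opens the membranes for the antibodies. Some soluble protein may be lost and some epitopes buried, but the crosslinked complexes should largely remain. Only a fraction will bind both antibodies, ligate and amplify, which lowers the absolute count but should affect both groups similarly.

At the antibody step, your polyclonal's nuclear staining raises the possibility of false dots, and omitting primaries would not reveal off-target pairs. However, a dot needs both antibodies within roughly 40 nm of each other. The nuclear signal, whether genuine LC3B or cross-reactivity, has little to pair with because the SQSTM1 monoclonal stains the cytoplasm. Background would have to equal the true vehicle signal just to reduce a threefold rise to twofold, and these staining patterns give no reason to expect that much.

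At amplification and counting, each product becomes a spot roughly half a micrometre to a micrometre across, similar in size to an autophagosome. Several complexes on one vesicle can therefore merge into one dot, especially after treatment. This could trim the ratio. To abolish it, nearly all the extra complexes would have to fall on vesicles that already give a dot, whereas bafilomycin also increases the number of vesicles, and sparse detection limits the overlap.

You should see clearly more dots per cell with bafilomycin, roughly two to three times the vehicle count, located overwhelmingly in the cytoplasm, with few over nuclei and near-empty controls. Read this as a relative increase in SQSTM1/LC3B proximity. If dots visibly merge in treated cells, the measured ratio will somewhat understate the true rise.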